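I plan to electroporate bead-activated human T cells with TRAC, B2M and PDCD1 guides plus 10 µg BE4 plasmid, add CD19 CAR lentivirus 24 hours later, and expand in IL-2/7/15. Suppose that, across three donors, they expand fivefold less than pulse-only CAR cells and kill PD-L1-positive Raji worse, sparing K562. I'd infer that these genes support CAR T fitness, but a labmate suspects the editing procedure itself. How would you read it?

I'd side with your labmate, because this comparison can't show that the genes support fitness. Pulse-only cells get the shock but no DNA or editor, and 10 µg of plasmid is hard on primary T cells. Cytosolic DNA triggers innate sensing, death and growth arrest, which could easily account for fivefold less expansion. Then the virus arrives a day later, while they're still stressed, so transduction may fall too. Fewer CAR-positive cells would mean worse Raji killing, and sparing K562 only tells us the killing is selective.

Would I expect the knockouts themselves to do this? TCR loss might affect expansion, but the CAR signals without it, and losing PD-1 should, if anything, help against PD-L1-positive targets.

I'd add cells given the same plasmid dose with three guides targeting harmless sites, and compare killing at equal numbers of viable CAR-positive cells. Switching to BE4 mRNA should also reduce the toxicity. If a deficit remains against that matched control, single knockouts can tell you which gene is responsible.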